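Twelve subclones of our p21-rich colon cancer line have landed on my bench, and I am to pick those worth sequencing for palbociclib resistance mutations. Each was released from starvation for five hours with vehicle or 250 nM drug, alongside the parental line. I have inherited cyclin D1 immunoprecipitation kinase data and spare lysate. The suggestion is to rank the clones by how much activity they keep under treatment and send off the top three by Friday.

That ranking could select perfectly sensitive clones. Even when palbociclib suppresses cellular pRb phosphorylation, washed cyclin D1 precipitates can retain activity and CDK4 T172 phosphorylation. The inhibitor should be gone from the beads, and the active complexes apparently end up without p21, however much they carried in untreated cells.

So I'll first blot the spare lysates for phospho-pRb T826 and total pRb. For each clone, I'll divide the treated ratio by the vehicle ratio. Clones that retain more than the parent become candidates, which I'll confirm by DNA labeling under drug. Any lacking pRb need separate follow-up.

For candidates and parent, I'll run cyclin D1, cyclin D3 and p21 precipitations side by side, recording recovery, activity per CDK4 and the phosphorylated fraction on two-dimensional gels. Sensitive cells should lose activation in the p21 precipitate alone. I can't rank on that either, since it misses p21-free kinase and also responds to CDK2 or CDK7 inhibition.

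The evidence for this pattern is qualitative and limited to one line, so I'll verify it in our parent.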